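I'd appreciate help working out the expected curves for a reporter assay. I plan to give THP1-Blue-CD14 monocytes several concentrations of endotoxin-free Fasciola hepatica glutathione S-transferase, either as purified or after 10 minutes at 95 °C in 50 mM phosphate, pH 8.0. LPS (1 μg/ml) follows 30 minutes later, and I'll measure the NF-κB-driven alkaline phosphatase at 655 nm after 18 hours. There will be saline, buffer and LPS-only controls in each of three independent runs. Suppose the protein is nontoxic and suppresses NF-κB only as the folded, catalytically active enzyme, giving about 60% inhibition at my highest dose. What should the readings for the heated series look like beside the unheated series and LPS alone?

The heated curve depends on how much active enzyme survives to reach the cells. Glutathione S-transferases are dimers of roughly 25 kDa subunits that typically unfold at around 50 to 65 °C. A small tube approaches 95 °C within a minute or two, so the protein spends most of the treatment some 30 degrees above its melting range.

Refolding on cooling is possible in principle, and the 30 minute preincubation would allow time for it. However, each chain must fold and find a partner before it aggregates, and thermally unfolded proteins of this type generally aggregate quickly and irreversibly. Heating at pH 8 also encourages cysteine oxidation and some deamidation. If the doses are in threefold steps, roughly a third of the activity would have to return for the top heated dose to match the second unheated dose. Recovery of a few percent or less is more likely, and would matter only if the top dose were far beyond saturation. A CDNB conjugation assay on the cooled sample would measure this directly.

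Saturation of the readout is another consideration. LPS at 1 μg/ml is probably near maximal for these cells, but the stated 60% inhibition shows that suppression remains detectable, provided colour development is read in its linear range. Phosphate can inhibit alkaline phosphatase, yet dilution into medium and then detection reagent should leave roughly a millimolar or less added, and matching buffer volumes makes this common to both series.

The heated series should therefore be essentially flat and level with LPS alone at every dose, while the unheated series falls with dose to about 40% of the LPS response after background subtraction. For illustration, if saline and buffer read 0.1 and LPS alone reads 1.1, heated samples should all read near 1.1, and the highest unheated dose should read about 0.5.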